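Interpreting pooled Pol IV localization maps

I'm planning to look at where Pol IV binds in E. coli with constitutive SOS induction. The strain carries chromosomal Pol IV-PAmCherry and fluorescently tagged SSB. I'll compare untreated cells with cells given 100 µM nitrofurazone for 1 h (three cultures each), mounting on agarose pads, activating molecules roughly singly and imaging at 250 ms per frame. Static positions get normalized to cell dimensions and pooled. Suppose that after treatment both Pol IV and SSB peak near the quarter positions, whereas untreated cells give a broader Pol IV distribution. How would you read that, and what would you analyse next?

At 250 ms, your static positions mainly represent bound Pol IV, and SSB foci mark replication forks, which often lie near the quarter positions in cells with two replication sites. Because SOS is already on in both conditions, the shift is unlikely to reflect simply making more polymerase.

Could PAmCherry be clustering the fusion? It is a monomeric protein, and the same fusion, at presumably similar levels, gives a broad distribution without treatment. Tag-driven clustering would have to appear only with nitrofurazone and also favour the SSB positions, whereas aggregates in E. coli tend to collect at the poles. It is a poor explanation for this pattern.

Pooled maps show that two proteins favour the same regions on average. Whether they sit together in individual cells is the next question, and your existing images can answer it.

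**I would read the result as damage-dependent enrichment of bound Pol IV in the regions containing replication forks, consistent with recruitment to stalled forks or nearby single-stranded gaps.** Next, measure the distance from each static Pol IV track to the nearest SSB focus in the same cell. Normalize that distribution against random positions simulated within the same cell outlines to obtain a radial distribution function, and compare conditions for each culture. Enrichment within roughly 100–200 nm that strengthens after treatment would support recruitment to SSB-marked sites.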